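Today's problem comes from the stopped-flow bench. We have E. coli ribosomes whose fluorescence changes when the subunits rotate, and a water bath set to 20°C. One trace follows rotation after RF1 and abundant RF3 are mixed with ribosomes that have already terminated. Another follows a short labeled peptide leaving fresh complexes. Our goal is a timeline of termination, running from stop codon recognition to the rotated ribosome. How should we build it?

Measure rotation directly, loading the syringe with ribosomes that still carry peptidyl-tRNA. Mix them with saturating RF1 and RF3, collect for several minutes, and run a shot without factors to track bleaching. Fit the main rotation phase to an exponential and take the reciprocal of its rate.

Why can't we join the two traces we already own? After real termination, rotation waits on a slow activation step, and neither trace contains it. The peptide is gone in about half a second, while previously terminated ribosomes are already activated. Adding those times predicts a few seconds at most. With a very short peptide at 20°C, the real wait is around thirty.

Next, raise RF3 further. The wait should stay at its floor, 1/ka + 1/k3, where ka describes activation and k3 describes rotation with RF3 bound. Since 1/k3 is only about a third of a second, activation accounts for nearly everything.

Finally, repeat at 30°C, where you should expect about one second overall. Nobody knows the physical cause of this step, and the evidence covers only short peptides and one stop codon, so time your own complex.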